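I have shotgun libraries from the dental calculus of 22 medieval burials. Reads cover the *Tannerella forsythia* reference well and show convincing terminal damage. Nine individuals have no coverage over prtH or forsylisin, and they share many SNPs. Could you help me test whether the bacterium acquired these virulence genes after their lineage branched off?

Those nine may carry *Candidatus* Tannerella abscondita, a sister species that lacks both genes yet maps to *T. forsythia*. Neither coverage nor damage establishes species identity.

Assemble and bin each sample separately, keeping genomes at least 50% complete with under 10% contamination. Add ancient and modern genomes from across *Tannerella*, cluster at 95% average nucleotide identity, and confirm the clusters in marker gene trees. Only then choose references and compare SNPs and genes within each species. If the apparent gain disappears, it reflected which species you sampled.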